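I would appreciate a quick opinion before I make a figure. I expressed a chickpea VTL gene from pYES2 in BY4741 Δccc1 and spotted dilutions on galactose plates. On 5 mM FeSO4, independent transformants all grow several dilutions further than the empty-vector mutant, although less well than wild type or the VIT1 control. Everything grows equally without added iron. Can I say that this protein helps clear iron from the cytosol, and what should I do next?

Go ahead with the figure, and report partial rescue that supports iron removal from the cytosol. Yeast background becomes a concern when a VTL fails to rescue in BY4741, because that strain can hide activity visible in DY150. Your construct clearly outgrows the empty vector, so there is no negative to retest and no need to change strains. Show the plates with and without added iron, including all controls, and use the empty-vector mutant as your baseline. Leave the iron's destination open, since growth cannot distinguish vacuolar storage from export out of the cell.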